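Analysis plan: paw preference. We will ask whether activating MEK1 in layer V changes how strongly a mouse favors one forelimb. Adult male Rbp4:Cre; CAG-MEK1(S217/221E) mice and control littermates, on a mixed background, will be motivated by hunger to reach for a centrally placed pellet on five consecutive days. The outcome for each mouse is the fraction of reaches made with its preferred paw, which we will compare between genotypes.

Both genotypes will lose access to food for only 2-4 hours before one daily 5-minute session. We will avoid conventional mild restriction because, anecdotally, these mutants can sicken and die on it. They do learn to reach after a brief fast, although a survival advantage has not been demonstrated.

We will first record weight, condition and survival in freely fed mutants and littermates at testing age. With humane endpoints agreed, healthy animals will start at 2 hours. Reach counts and health withdrawals will be reported by genotype alongside preference scores.

Why would a cortical manipulation make a routine diet dangerous? The cause is unknown, but the manipulation extends beyond cortex. Rbp4:Cre also recombines in the liver, and these mutants have enlarged livers. Blaming the deaths on liver disease remains a guess, since disease in any Cre-expressing tissue might progress regardless of feeding.

If weight and condition hold and there are enough reaches to score, we will keep the brief fast. If mutants sicken, even while freely fed, we will stop fasting them.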